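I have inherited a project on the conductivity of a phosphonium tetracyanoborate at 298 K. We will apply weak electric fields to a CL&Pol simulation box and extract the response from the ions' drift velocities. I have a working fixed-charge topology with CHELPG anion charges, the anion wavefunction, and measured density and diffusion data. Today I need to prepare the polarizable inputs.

Drift depends on the same forces as diffusion. CHELPG tetracyanoborate can cluster once polarized, cutting mobility severalfold, however well my fixed-charge topology works.

I will therefore get atomic dipole moment corrected Hirshfeld (ADCH) charges from Multiwfn, symmetrize them to total −1 and enter them before attaching Drudes. I will reduce Lennard-Jones well depths solely between cations and anions, because including like ions makes motion much too fast.

This recipe has little validation, so I will check zero-field density, diffusion and anion clustering before applying any field.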